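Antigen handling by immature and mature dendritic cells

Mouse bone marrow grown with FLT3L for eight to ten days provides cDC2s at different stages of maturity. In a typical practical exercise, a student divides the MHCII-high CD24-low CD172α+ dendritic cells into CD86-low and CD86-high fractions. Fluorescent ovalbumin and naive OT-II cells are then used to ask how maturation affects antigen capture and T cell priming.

Remove CD115+ CX3CR1+ cells before assigning maturity. These DC-lineage precursors can fill half the conventional cDC2 gate, and selecting CD86-low or CD83-negative cells concentrates them further. Their avid capture and feeble priming are easily mistaken for the behaviour of immature cDC2s.

In practice, cells are stained cold to preserve CD115. Live singlets are gated as CD11c+ B220− MHCII-high CD24-low CD172α+, and fluorescence-minus-one controls define the CD115− CX3CR1− fraction. Within it, CD83 distinguishes mature (positive) from immature (negative) cDC2s. Both prime naive CD4 cells strongly, although mature cells are far better with CD8 cells.

Capture is assessed in each subset after one hour at 37°C against a 4°C control, and should be modest in cDC2s. For priming, the culture receives 100 µg/mL ovalbumin for 30 minutes before washing and sorting. Graded numbers then spend three to five days with 25,000 naive OT-II cells, with survival monitored.

Precursor abundance should be measured locally, since the estimate comes from one laboratory. The exclusion should not be applied untested to tissue or human cells.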